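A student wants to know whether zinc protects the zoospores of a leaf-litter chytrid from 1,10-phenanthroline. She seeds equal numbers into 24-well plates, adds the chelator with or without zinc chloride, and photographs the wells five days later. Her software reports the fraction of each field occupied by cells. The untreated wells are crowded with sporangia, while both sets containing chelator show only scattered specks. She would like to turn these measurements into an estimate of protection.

Start with what produces coverage. Suppose a field of area F holds N spores, each of area a. A fraction s survives, and each survivor adds area g through growth. Before crowding matters, the covered fraction is

A ≈ N(a + sg)/F.

Label the combined treatment 1 and the chelator-only treatment 0. With equal seeding, their difference is

P = A₁ − A₀ ≈ N(s₁g₁ − s₀g₀)/F.

Survival enters only when multiplied by growth. If the chelator holds both growth terms near zero, P is near zero however many spores zinc has saved. More replicates cannot solve this. She must let the survivors grow, and the procedure follows from that need.

1. Prepare solvent, metal, chelator and combined wells in duplicate for three or more independent harvests. Supply 100 µM ZnCl₂ from the beginning, reducing it if it inhibits growth alone.
2. Try 4, 20 and 100 µM chelator, because survival can differ little when nearly everything lives or dies. Add comparisons with 20 mM MgCl₂ and CaCl₂ to examine specificity.
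3. Measure P on day 5.
4. Allow g to rise by replacing the liquid in all wells with 1 mL of medium lacking chelator and added metal. To preserve N, handle wells identically, return loose spores after gentle centrifugation, and check retention by imaging.
5. Measure P on day 9 with the same settings, waiting longer for slow growers. Verify that the added area is sporangia, since precipitate also raises A.
6. Test both contrasts using a beta mixed model with metal, chelator, time and all interactions, and random effects for wells within harvests. Correct for multiple testing.

A positive P on day 5 indicates growth during exposure. A positive P only on day 9 indicates a preserved ability to recover. If both groups regrow equally, raise the dose, and if neither does, lower it or shorten exposure. Delayed protection can be partial or absent, depending on species. Nothing in P identifies a molecular target, as zinc could act just by binding the chelator.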